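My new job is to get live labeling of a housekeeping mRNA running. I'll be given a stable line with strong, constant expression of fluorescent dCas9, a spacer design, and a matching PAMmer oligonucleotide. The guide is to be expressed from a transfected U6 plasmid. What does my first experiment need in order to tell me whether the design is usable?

A blank result from one cassette wouldn't settle anything. Guide dose can limit dCas9 relocation, as it does for abundant transcripts in CMV-dCas9-EGFP U2OS cells, so I need to test that risk in mine. I'll run one cassette beside three or six in tandem on a marked plasmid, all with PAMmer and equal total DNA. Each gets a non-targeting partner with the same copy number. I'll believe cytoplasmic signal only if it beats that partner and agrees with smFISH. Until the tandem version has been tested, the spacer stays.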